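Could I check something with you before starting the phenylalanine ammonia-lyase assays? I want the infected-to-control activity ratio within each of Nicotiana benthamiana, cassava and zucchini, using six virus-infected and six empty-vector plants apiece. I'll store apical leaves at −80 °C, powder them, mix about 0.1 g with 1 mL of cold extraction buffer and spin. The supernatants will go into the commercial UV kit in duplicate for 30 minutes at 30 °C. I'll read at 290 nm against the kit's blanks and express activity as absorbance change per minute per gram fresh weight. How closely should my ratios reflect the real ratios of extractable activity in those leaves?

Your ratios should track the real ones well, with the uncertainty coming mainly from variation among the six plants in each group.

The thing I'd wonder about is whether crude extract could push the assay out of its linear range, which would squeeze the ratios towards one. That would need substrate depletion, substantial product build-up or very high absorbance. But 0.1 g per mL is the usual loading for these kits, and the extract is typically diluted tens of times more in the reaction. At rough leaf activities of a few micromoles per gram per hour or less, 30 minutes yields micromolar cinnamate from millimolar phenylalanine. That barely touches the substrate and adds only modest absorbance. Leaf phenolics absorb at 290 nm too, but they are diluted equally, and the blanking takes care of that background.

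You're also comparing within species, so proportional losses during freezing and extraction should largely cancel. Go ahead as planned, average each plant's duplicates, and report the infected mean over the control mean with a confidence interval.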